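A pull-down assay is meant to measure how much of one protein, the prey, is captured by another, the bait, held on beads. Prey is commonly divided by recovered bait to correct for losses. Under stringent washing, however, binding can itself help retain bait. Good binders then get larger denominators, and defective mutants look less defective.

Screens of viral entry make a similar correction, dividing each cell line's signal by that from a control envelope thought to enter everything. Some lines resist this control, probably because its particular entry route is blocked, and their scores are inflated. In both methods, the reference varies for reasons that the correction never allowed for.

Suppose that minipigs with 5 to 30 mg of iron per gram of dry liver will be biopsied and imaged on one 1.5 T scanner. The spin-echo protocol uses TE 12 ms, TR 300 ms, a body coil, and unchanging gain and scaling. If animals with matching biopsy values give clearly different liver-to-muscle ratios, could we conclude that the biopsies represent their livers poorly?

Liver signal corresponds to the prey or the test envelope, and muscle to the bait or the control. Two identical livers will give different ratios whenever their muscle readings differ. The match is imperfect, because muscle appears to contribute scatter rather than a consistent bias, possibly through weak signal at short TR. Its value must therefore be judged by prediction error. With scanner scaling constant there is little for it to correct, and sound biopsies could be blamed for its variation.

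The conclusion would be premature. On a stable scanner, at short TR and below about 34 mg/g, the muscle reference can cost more precision than it supplies. Measure mean liver intensity, S, in a central 10 × 10 mm region without vessels, and plot liver and muscle separately against biopsy iron. Fit ln(iron) = a + b × S, checking drift with a phantom. If muscle caused the disagreement, the residuals should shrink, and liver signal alone should be used for the calibration.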